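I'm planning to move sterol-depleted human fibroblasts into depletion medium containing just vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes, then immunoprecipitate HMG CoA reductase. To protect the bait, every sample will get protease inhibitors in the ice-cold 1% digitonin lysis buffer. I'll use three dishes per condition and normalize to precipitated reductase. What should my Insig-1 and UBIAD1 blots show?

A protective reagent in every sample makes me ask whether it could reshape what you're measuring. Tools can do that to working cells, much as the actin label Utrophin-GFP slows the fly cells it is meant to track.

For reductase, the concern is pretreating cultures with MG-132, which appears to lower bound UBIAD1 despite preserving bait and raising bound Insig-1. Negatives obtained that way need repeating without it.

That problem involves a drug acting on live cells, however. Your inhibitors arrive only at cold lysis, after a short, undisturbed response to sterol. Expect both partners to increase with sterol, perhaps with somewhat less reductase, and go ahead as written.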